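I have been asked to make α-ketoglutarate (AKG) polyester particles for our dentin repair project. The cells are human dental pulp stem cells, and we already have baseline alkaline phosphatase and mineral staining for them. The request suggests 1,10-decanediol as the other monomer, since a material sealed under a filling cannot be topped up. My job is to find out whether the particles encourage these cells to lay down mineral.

What else am I delivering? Every AKG comes with a diol, possibly released inside the cell. In bone precursors, decanediol particles can turn the intended stimulation into suppression, and they can aggravate activated macrophages. That worries me in an inflamed tooth. Tolerability has to come before duration.

I'll start with 1,8-octanediol, whose particles generally support differentiation and barely alter macrophage cytokines. That means a 1:1 melt with AKG, held at 120 °C under vacuum for 36 hours. I'll sonicate the emulsion, as smaller particles tend to do more at lower doses.

Could arithmetic clear decanediol? At 100 µg/mL, dividing by the repeat mass of 284 gives at most 0.35 mM, below the roughly 1 mM where free diol starts slowing growth. But engulfment may concentrate it, so I can't trust that margin.

The evidence is narrow, and pulp cells may rank the diols differently. I'll test finished particles, requiring more alkaline phosphatase and mineral than untreated, diol-only and size-matched PLGA controls. I also need macrophages with and without lipopolysaccharide.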